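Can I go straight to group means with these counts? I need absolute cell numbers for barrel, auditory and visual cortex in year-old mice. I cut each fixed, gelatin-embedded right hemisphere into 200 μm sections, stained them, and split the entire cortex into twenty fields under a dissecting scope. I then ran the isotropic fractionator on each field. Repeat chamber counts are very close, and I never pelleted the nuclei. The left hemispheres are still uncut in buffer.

Count those left cortices first. Tissue that has been sectioned and picked apart like yours can yield around a quarter fewer nuclei than intact tissue, or somewhat worse, probably through many tiny handling losses. Close chamber counts show precision, but they say nothing about nuclei that never entered the suspension.

Remove each left cortex whole, matching the borders and white matter treatment you used on the right, and count it. For each mouse, divide that total by the sum of all twenty fields. Multiply its barrel, auditory and visual counts by this ratio, and only then take group means. Publish the ratios and uncorrected values too.

Expect a ratio near 1.4. That would also be your fallback without the left sides, though it is only loosely established and your own measurement is better. Look for similar ratios across mice, and check the intact totals against independent counts with the same anatomical limits. You are assuming that the two sides are equal and all fields lose the same fraction, so a field that loses extra will still read low.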